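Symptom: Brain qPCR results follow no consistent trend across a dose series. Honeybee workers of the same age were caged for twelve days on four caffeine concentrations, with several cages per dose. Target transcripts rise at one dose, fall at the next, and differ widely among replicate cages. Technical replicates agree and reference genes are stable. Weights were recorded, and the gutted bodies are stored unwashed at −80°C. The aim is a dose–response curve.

Most people first rerun the plates or drop the odd cages. Neither addresses a likely cause, which is that some caged workers turn forager-like by day 8. They may be absent from one cage and make up half of another, and their brain expression differs however it is measured.

Extract each stored abdomen in hexane for ten minutes, concentrate to about 100 µL, and run gas chromatography–mass spectrometry with doses balanced across runs. Include nurses and pollen foragers from the source hives. Express each hydrocarbon as a fraction of total hydrocarbon peak area, apply Ward clustering to Euclidean distances, and name the clusters from the hive bees. Forager-like bees should average lighter, with smaller hypopharyngeal glands if those were scored.

Refit expression ~ dose + state + plate, with random effects for cage within colony. Also test state against dose in a binomial mixed model, because adjustment would remove any real effect that acts through maturation. The gain from adjusting has not been directly tested, so compare and report both curves.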